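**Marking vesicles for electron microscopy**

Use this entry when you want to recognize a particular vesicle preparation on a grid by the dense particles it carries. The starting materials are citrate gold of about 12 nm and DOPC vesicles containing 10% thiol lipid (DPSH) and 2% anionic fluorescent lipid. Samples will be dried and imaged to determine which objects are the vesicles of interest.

A quick mix could have you identifying vesicles by gold that merely dried beside them. These negative membranes repel citrate gold, so it remains unbound.

1. Reformulate to 25% DOTAP, 63% DOPC, 10% DPSH and 2% fluorescent lipid by mass. This matters most, because gold attaches once the membrane is positive.
2. Extrude in 10 mM Tris through 100 nm pores to obtain a consistent size.
3. Add 100 µL (3 mg/mL) to 220 µL of gold (about 1 mM as atoms). Allow binding for 2 h at room temperature, stirring at 350 rpm.
4. Check the suspension, since drying can mislead. Expect the Z-average to gain roughly 15–45 nm, with polydispersity near or under 0.2, no free-gold peak and a plasmon red shift.
5. Run vesicles lacking DPSH before describing the label as covalent, because DOTAP may retain gold electrostatically.
6. Expect patchy coverage, as that is how the attached gold looks when dried. Take every batch that passes step 4 on to imaging.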